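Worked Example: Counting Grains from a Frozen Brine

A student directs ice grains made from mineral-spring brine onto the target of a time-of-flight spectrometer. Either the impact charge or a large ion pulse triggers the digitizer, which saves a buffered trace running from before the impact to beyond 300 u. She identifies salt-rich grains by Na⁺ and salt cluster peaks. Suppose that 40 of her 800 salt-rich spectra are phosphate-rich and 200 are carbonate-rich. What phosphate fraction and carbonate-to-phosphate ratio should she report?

Before dividing by a parent class, ask whether each subtype had the same opportunity to enter it. Trouble arises when recording begins only upon the arrival of Na⁺, so that this line is lost. Phosphate-rich grains may then go unrecognized as salty, while chloride- and carbonate-rich grains are still identified by their clusters. In that case, subtypes should be compared among impact-triggered spectra alone.

Here, however, every saved trace begins before the impact. The sodium line is recorded whichever signal fires the trigger, and the classifier has the same information in both modes. The student should therefore use all 800 spectra. Discarding the ion-triggered ones would only cost her precision.

The phosphate fraction is p = k/N = 40/800 = 0.050. Its standard error is √[p(1−p)/N] = √(0.050 × 0.950/800), or about 0.008. She reports that 5.0 ± 0.8% of the recorded salt-rich grains are phosphate-rich, stating that the uncertainty is one standard error. The carbonate-to-phosphate ratio comes from the same full set and is 200/40, or 5 to 1.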